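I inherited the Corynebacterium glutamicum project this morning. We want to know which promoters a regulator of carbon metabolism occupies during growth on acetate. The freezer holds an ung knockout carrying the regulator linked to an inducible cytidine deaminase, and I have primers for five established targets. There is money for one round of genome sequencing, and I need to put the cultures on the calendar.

I should run a short time course and spend the sequencing money on its highest point, provisionally 24 hours.

My instinct was to leave everything running until Friday, since a fixed mutation stays in its lineage. But I will be measuring that lineage's share of the flask. Editing can crest after a day and slip at all targets while induction continues, probably because mutated cells divide more slowly. Light passaging does not guarantee protection.

So I'll induce three independent cultures around OD600 1.0 and transfer one volume into four of fresh inducing medium every 12 hours. At each transfer through 72 hours, I'll freeze a pellet. I'll get Sanger traces for my five promoters, checking that they include strong and weak targets, and track the most converted position in each. The best time point goes out at about 100-fold coverage, alongside parent, empty-vector and deaminase-only controls.

Support for the one-day figure is narrow, and growth on acetate may shift it. My traces will settle that. If Friday's values are lower everywhere, I won't rush to reclone.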